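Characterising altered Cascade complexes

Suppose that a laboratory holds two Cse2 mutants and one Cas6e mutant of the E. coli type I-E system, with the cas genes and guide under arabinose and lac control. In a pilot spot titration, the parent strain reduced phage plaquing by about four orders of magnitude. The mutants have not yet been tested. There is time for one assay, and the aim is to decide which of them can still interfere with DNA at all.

The assay to choose is plasmid transformation. Although the parent's effect on phage is much larger, a weakened complex may give no phage protection while still excluding plasmids. The likely reason is that a plaque grows through many infection cycles, which obscure partial defence, while a colony reflects establishment in one cell.

First, build three plasmids on a backbone compatible with those already present. One is empty, one carries the protospacer and a functional PAM, and one differs from the target only by a known escape mutation, such as a mismatch at the first seed position.

Second, induce the mutants, the parent and a no-spacer strain before making them competent, so that incoming DNA meets assembled complexes. Start with 1 mM IPTG and 1 mM arabinose. Provide the Cas6e mutant with guides that do not need its processing activity, since a shortage of mature guides would mimic failed interference.

Third, electroporate about 10 ng of each plasmid into separate aliquots and select for its marker. Use no fewer than three independently prepared batches.

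Fourth, express efficiencies as colonies per microgram and calculate, within each batch, I = log10(empty-vector efficiency / target efficiency). The ratio cancels differences in competence. Subtracting the no-spacer value then corrects for the quality of the plasmid preparations.

Fifth, confirm that the parent scores about 2 and that the escape plasmid matches the empty vector in every strain.

Judge the mutants against replicate scatter around the no-spacer baseline. Even a small target-specific reduction is activity if it is reproducible. Classify a mutant as inactive under these conditions only when its confidence interval contains zero and excludes about 0.5, or threefold, and repeat uncertain cases. That margin is a suggestion without formal validation. The sensitivity advantage itself rests on few examples, so a known weakened control is advisable, especially in other systems.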